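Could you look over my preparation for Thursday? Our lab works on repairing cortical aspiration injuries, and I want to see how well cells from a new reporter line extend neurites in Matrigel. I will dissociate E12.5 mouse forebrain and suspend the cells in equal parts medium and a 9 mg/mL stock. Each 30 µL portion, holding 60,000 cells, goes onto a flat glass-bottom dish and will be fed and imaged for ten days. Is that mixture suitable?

Yes, keep the equal-parts mixture. Rich Matrigel becomes a concern when fetal cells are packed at around 500,000 per µL into a small cortical cavity. There it can leave irregular grafts that fail to meet the host, and about 20% may work better, although laboratories differ and anyone grafting should test that locally. Your drops stand on flat glass with only 2,000 cells per µL. They have no host border to meet, and the gel alone must hold them up through repeated feeding, so ordinary firm-gel guidance applies.

1. Thaw the stock on ice and chill your tips.
2. Combine 15 µL of stock with 15 µL of cell suspension per drop. This gives 4.5 mg/mL, above the customary minimum of 3-4 mg/mL.
3. Dispense onto warmed, dry glass and leave the dishes in a humidified incubator at 37°C for about 30 minutes.
4. Add warm medium gently down the side of each dish.
5. Confirm on a spare dish that the dome survives a medium change, and then begin imaging as planned.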